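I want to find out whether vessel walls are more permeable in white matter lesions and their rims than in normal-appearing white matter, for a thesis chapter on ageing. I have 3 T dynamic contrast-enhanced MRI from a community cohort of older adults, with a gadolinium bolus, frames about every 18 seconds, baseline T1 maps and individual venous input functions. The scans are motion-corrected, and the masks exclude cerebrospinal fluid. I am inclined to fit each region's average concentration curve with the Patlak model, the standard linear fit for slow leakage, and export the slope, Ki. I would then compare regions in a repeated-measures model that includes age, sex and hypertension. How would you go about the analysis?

The chapter asks about vessel walls, so how closely does Ki describe them? It could reflect delivery if flow were limiting, but white matter plasma flow is around 0.1 mL per mL per minute and leakage is typically at least a hundred times smaller. Even halving flow in a lesion would barely matter. Ki should approximate permeability multiplied by vessel surface area per unit tissue.

What about Patlak's assumption that nothing returns to blood? With Ki at 0.0005 per minute and an extracellular fraction of 0.2, the return time constant is about 400 minutes, far longer than a scan. I can dismiss that. Frames every 18 seconds undersample the bolus peak, but routinely omitting first-pass points from the regression, while retaining them in the input integral, handles this adequately.

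That leaves surface area. Can I treat it as equal across regions? Lesions can lose capillaries, extra water spreads the remaining vessels apart, and periventricular tissue differs in vascularity anyway, though labs disagree on whether plasma volume is higher or lower in lesions and their rims. If lesion walls were 20% more permeable but had 25% less area, Ki would be 1.2 times 0.75, or 90% of normal. I would get the direction wrong. Adjusting for age, sex and hypertension cannot remove a difference between regions within one person, and averaging only makes it more precise.

Do these data say anything about vascularity? The Patlak intercept estimates plasma volume, vp. For cylindrical vessels, area is twice the volume divided by the radius, so Ki/vp scales with permeability divided by radius. That accounts for vessel number, although it remains sensitive to calibre and to noise in small intercepts.

I would keep Patlak and the repeated-measures model, but export vp as well and analyse Ki, vp and Ki/vp together. I am confident that Ki alone risks confusing leakier walls with more wall, though unsure how much it will here. Describe Ki as leakage per tissue volume, and argue for greater permeability only where the ratio supports it, assuming similar vessel calibre.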